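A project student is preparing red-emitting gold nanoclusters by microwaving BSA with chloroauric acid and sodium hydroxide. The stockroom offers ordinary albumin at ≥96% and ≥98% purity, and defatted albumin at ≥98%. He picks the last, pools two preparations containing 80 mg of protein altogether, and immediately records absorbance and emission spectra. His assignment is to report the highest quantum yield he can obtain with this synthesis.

**1. What would be wrong with reporting this batch as the maximum?**

It would understate what the synthesis can deliver. He was right to prioritize purity, the largest influence, but bound fatty acids also modestly improve emission. Of the three bottles used as supplied, the ordinary ≥98% grade should be best by a small margin.

**2. Must he start again to do better?**

No. Six equivalents of palmitic acid, added promptly to his finished clusters, should increase their yield by approximately one quarter and overtake the ordinary grade. The whole pool would require 6 × 80 mg × 256/66,400 = 1.85 mg, or 123 µL of a 15 mg/mL solution in ethanol.

**3. How can he verify the improvement?**

Support comes from a single albumin supplier, so he should split the pool and dose portions with 0, 1, 2 and 6 equivalents, matching ethanol and age. He then excites dilute samples at 280 nm and calculates QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission (only the red band for clusters), A is absorbance, n is refractive index, and r denotes tryptophan, whose yield is 0.12. A steady rise with dose is more convincing than any single difference.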